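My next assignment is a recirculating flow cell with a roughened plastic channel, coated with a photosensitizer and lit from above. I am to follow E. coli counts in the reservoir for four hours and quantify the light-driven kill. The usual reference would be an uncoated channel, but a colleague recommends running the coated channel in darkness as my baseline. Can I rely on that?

I can, since it shows the cells the very surface they will meet under illumination. An uncoated channel offers no such assurance. In buffer, bare roughened acrylic takes out around half the E. coli in a couple of hours, while acrylic carrying ZnF16Pc takes out very little until lit. Borrowing the bare background there understates the kill by about 0.3 log. With my plastic and pumping, the gap might be larger, absent or reversed.

What the darkened channel cannot reveal is damage from the lamp itself, so I still want the uncoated one. I will run each channel with the lamp on and off, three times apiece, keeping the flow rate and four-hour duration fixed. Each run gives log10(initial count/final count). The light-dependent effect is coated-on minus coated-off. From that I remove any excess of uncoated-on over uncoated-off to get the sensitizer's share.

I am adopting my colleague's baseline, and the uncoated channel's dark loss will go in its own column.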